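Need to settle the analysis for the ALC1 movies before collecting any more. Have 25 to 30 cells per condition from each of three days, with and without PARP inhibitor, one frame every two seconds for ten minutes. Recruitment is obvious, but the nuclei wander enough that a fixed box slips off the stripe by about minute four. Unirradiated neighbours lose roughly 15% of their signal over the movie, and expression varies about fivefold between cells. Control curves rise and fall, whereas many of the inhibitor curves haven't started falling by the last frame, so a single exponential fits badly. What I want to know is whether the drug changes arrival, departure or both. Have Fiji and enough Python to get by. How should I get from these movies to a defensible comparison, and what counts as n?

Measure arrival and departure separately, without fitting a model, and treat the three days as n = 3.

1. Crop each nucleus and register it with StackReg in rigid body mode. Check that a fixed box now holds the stripe, allowing for its widening.
2. Subtract background, divide stripe intensity by whole-nucleus intensity in each frame, then normalise to the pre-damage ratio. This handles bleaching and brightness, so skip any further correction from the neighbours.
3. Exclude saturated or defocused cells by preset rules. Compare matched expression ranges, since excess ALC1 can alter kinetics.
4. For arrival, take the time to half of each cell's peak increase, after light smoothing. Report peak height and initial slope too, because a later, higher peak lengthens the half-time by itself.
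5. For departure, take the fraction of peak increase remaining at ten minutes, and report the proportion of cells yet to decline. Dropping those cells would bias the result.
6. Average each measure by day and condition, then run paired t-tests on those means. Show individual cells behind them, with effect sizes and confidence intervals.

These movies can show delayed decline, but can't give a departure rate for curves that never fall. For that, pilot 30 to 60 minutes, slowing to one frame every 15 seconds after minute two. Claiming tighter binding would also need FRAP.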